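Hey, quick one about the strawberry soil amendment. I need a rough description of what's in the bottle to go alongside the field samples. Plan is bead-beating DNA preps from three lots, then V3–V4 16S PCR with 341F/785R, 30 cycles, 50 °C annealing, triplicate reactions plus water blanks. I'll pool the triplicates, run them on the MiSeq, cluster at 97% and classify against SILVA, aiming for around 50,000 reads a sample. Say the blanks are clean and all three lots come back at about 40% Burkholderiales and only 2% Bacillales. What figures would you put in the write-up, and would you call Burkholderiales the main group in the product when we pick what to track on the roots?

I'll follow the cells from bottle to reads, asking what could turn a real Bacillales majority into 2%. The observed ratio is twenty to one, so I need about a twentyfold relative bias just to bring the two groups level.

The first place to lose them is extraction, since Bacillales in a bottled product may be mostly spores. Gentle chemical lysis could miss those badly, but bead-beating is the appropriate way to break them. I could believe a severalfold shortfall, and all three lots would share it. Erasing this gap would require recovering only about 5% as efficiently as from the other cells, which seems unlikely with a properly mixed sample and vigorous beating.

Next comes PCR. The 341F/785R pair covers both groups well, and annealing at 50 °C is forgiving of mismatches. Thirty cycles can distort proportions, but I see no reason for a twentyfold penalty against Bacillales. They also tend to carry many 16S copies, which would inflate their share relative to cell numbers. Further downstream, 2% is about 1,000 reads, and clustering at 97% should hardly affect totals at order level.

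Finally, I am counting DNA, including any from dead cells. That limits claims about viability, but it is acceptable for a rough description of composition, and nothing given suggests a selective die-off.

I would write that Burkholderiales made up about 40% and Bacillales about 2% of 16S reads across three lots, giving the range and the SILVA version, since recent releases define Burkholderiales broadly. Provided no other order in the remaining 58% exceeds it, I would call Burkholderiales the main bacterial group detected and make it the first choice to track. On roots, I would follow the product's most abundant sequences within that order and compare with untreated plants, because native Burkholderiales are common there.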